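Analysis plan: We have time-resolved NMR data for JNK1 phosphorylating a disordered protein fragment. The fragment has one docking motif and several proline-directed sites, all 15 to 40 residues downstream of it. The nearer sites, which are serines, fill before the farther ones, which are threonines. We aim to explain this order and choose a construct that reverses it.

Such curves arise as docked JNK1 modifies each downstream site at a rate set mainly by its acceptor (serine beats threonine) and flanks. Distance matters little across roughly 13 to 43 residues, although upstream placement strongly suppresses a site. Our near sites are also our serines, so their lead cannot establish a proximity effect. We will fit each site to p(t) = 1 − exp(−kt), then match flanks, exchange acceptors and refit. Evidence comes mainly from one scaffold and varies between labs, so we will check by moving the motif separately.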